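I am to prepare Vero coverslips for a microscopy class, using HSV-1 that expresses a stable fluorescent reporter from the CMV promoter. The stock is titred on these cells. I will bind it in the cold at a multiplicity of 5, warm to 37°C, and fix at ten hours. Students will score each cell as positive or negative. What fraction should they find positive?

This plan starts every cell together and reads something several steps downstream. Individuals can drift apart over such steps, however neatly they set off. With HSV-1, reporter onset spreads across more than three hours, apparently owing largely to events after nuclear entry. For closely spaced samples I would want 39°C and a multiplicity of about 20, since sharpening entry would hardly help.

Could that drift change this count? Only if fixation fell while cells were still switching on. Median onset is a little under three hours, and we fix at ten. The reporter persists, so early and late starters receive the same score.

I expect about 1 − exp(−5), or 99%, to be positive. I will prepare the coverslips as planned, at 37°C.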